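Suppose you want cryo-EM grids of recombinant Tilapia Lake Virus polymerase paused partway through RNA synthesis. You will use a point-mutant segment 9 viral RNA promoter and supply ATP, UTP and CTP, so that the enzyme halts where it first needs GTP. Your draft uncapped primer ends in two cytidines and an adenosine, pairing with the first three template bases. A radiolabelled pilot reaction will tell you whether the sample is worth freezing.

**1. What should you expect from the drafted primer?**

Expect no detectable product. Although an extra base pair sounds helpful, this primer extends only weakly with ATP and UTP, and it fails when CTP joins them. You could end up freezing polymerase that has made no RNA. The behaviour is reproducible on gels, but it has not been quantified and is known for just one uncapped primer pair.

**2. Would a good pilot with only ATP and UTP clear it for use?**

No, because that pilot omits the nucleotide that matters. CTP binds at the +1 position, opposite the second template base. The favoured explanation, still awaiting proof, is that CTP outcompetes a primer that fits poorly on the rigidly held template end. Always pilot the mix you will freeze.

**3. What should go into the sample?**

Remove the final adenosine, so that the primer ends in two cytidines and stops opposite +1. This version extends with ATP, UTP and CTP, though some read-through is to be expected. Confirm the stalled band on a gel, then make your grids with the two-match primer.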